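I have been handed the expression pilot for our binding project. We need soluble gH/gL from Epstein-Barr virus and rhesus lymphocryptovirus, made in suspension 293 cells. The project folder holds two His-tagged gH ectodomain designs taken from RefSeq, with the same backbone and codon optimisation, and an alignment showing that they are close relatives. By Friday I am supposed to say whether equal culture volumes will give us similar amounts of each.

A quick answer of "about the same" would probably overestimate the rhesus yield badly, and I might then blame the shortfall on the species. RefSeq rhesus gH has three surplus bases near codon 614, inside our ectodomain. They add a residue and change several others, so a cysteine disappears and a proline appears. The frame survives, but expression is severely impaired. Sequencing our plasmid against its design would never tell me that.

First I need the origin of each record. RefSeq usually copies a single submission, so agreement with that parent proves nothing. I then need independent sequences, ideally from the same strains. For rhesus there is a long-read sequence of a clone. Wherever I cannot get one, I will have the gene sequenced from source DNA.

The step that matters most is aligning both versions with several homologues and looking at every disagreement. Five changed residues in 700 would still score above 99% identity. I am looking for mismatches bunched beside a gap, missing conserved cysteines and new prolines. At those sites I will read the native DNA, where neighbouring insertions or deletions can shift the frame and bring it back. I will keep whichever version has both read support and conservation, which means redesigning our rhesus gene.

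The pilot will then include old rhesus, revised rhesus and EBV gH, with identical vectors and tags and the appropriate gL. I will load equal total protein, run serial dilutions and normalise unsaturated signals to total protein. If changing that segment alone rescues expression, I have my explanation. Otherwise I will examine transfection, gL levels, solubility and real species differences.

I cannot promise a fold improvement or parity with EBV, so culture volumes must follow the pilot. Assembly error is only the likely origin, and a lost disulfide is an untested mechanism. Evidence from this one gene also gives me no reason to distrust the whole genome.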